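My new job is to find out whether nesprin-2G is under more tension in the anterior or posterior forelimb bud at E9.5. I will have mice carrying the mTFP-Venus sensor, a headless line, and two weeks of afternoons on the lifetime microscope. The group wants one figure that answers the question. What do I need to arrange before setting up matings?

Most people would call the headless lifetime zero and plot everything above it as tension. Controls usually do read shorter, but in this tissue the nesprin-2G sensor reads below its control and falls further with relaxation. I would be plotting negative loads from a responsive sensor.

So I need enough litters to split both lines between vehicle and Y-27632 (5 µM, 1 h, roller culture), plus donor-only embryos for zero FRET. The drug comparison matters most, since it ties lifetime to force.

I'll keep acquisition identical and judge by means, because similar scatter wouldn't count against the sensor. I also want the headless protein at the envelope, reading the same on both sides of the bud.

For fitting, I'll estimate the very fast decay, probably autofluorescence, from the whole field. Its lifetime and the instrument response then stay fixed for each nucleus.

I expect the drug to shorten only the sensor. My figure will show posterior minus anterior lifetime within that line as relative tension, with the controls plotted alongside.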